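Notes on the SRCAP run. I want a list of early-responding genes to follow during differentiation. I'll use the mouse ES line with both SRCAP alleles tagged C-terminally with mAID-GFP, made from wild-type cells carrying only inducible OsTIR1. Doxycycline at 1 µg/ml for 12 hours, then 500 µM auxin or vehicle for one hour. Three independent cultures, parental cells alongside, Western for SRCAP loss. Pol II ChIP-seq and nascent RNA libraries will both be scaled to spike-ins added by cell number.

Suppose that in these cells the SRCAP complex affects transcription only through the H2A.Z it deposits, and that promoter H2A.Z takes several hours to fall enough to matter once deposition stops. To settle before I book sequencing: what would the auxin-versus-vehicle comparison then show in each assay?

SRCAP degradation starts only when auxin goes in, apart from any basal leak, which the vehicle cultures share. Depletion takes part of the hour, so deposition will have been stopped for less than an hour at harvest. Promoter H2A.Z needs several hours to fall enough, so transcription will not yet have responded.

Could the degron take other proteins with it and cause faster changes? TIR1 recognises the tag, making broad destruction unlikely. Any partners lost would mainly be those bound to SRCAP, and losing that complex still acts through the same slow H2A.Z decline. Responses to auxin itself should also appear in the parental cells.

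I should book a longer course instead, perhaps 4, 8 and 12 hours, choosing the final times from promoter H2A.Z ChIP-qPCR. At one hour, even with SRCAP gone on the Western, spike-in-scaled Pol II occupancy and nascent RNA will both be essentially unchanged, with auxin-to-vehicle ratios near 1 and no SRCAP-dependent gene list.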